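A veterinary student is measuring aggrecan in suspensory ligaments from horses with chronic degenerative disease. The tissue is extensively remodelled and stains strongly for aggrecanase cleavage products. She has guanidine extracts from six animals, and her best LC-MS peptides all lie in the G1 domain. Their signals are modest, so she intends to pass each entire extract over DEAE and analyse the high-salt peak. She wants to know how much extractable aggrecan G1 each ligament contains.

**1. Her peptides lie in G1, and the tissue shows aggrecanase cleavage. Why does that combination matter?**

Aggrecanases cut G1 away from the region dense in glycosaminoglycans, and the freed domain can remain in the tissue. Those chains are what hold aggrecan on DEAE until high salt, so freed G1 elutes earlier. Her plan could discard much of her target and leave weaker signals than she started with.

**2. Won't removing other proteins make up for the loss?**

It will only if she retains a larger share of G1 than of protein overall. With equal peptide loads and comparable response, the peak-to-extract signal ratio is about f/p, where f is the fraction of G1 recovered and p is the fraction of total protein recovered. If f were 0.06 and p were 0.18, her signal would drop to a third. The peak also remains a complex mixture. In aneurysmal aorta, one should expect only about threefold proteoglycan enrichment, with G1 falling and G3 tending to rise. That evidence is thin, and ligament needs its own pilot.

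**3. How should she run that pilot and choose her sample?**

She should dialyse each extract into pH 7.5 buffer containing 150 mM NaCl and hold back a portion. From the salt gradient, she collects the flow-through, the early peak at about 250–600 mM and the late peak at about 650–900 mM, guided by 280 nm absorbance and a dimethylmethylene blue assay. Every sample receives the same deglycosylation and trypsin digestion.

Next, she sums intensities in 50-residue windows and plots log2(late peak/extract) against the domains, because a single aggrecan total could mask opposing shifts. Coverage will be sparse where chains attach. She compares fractions within horses by repeated-measures ANOVA with Bonferroni correction. Immunoblots showing small G1 fragments early, with decorin and biglycan late, would distinguish fragment separation from column failure.

For total extractable G1, she uses the unfractionated portion. For chain-bearing forms, she tests both G1 and G3 in the late peak and reports them separately, since G3 need not come from intact aggrecan.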